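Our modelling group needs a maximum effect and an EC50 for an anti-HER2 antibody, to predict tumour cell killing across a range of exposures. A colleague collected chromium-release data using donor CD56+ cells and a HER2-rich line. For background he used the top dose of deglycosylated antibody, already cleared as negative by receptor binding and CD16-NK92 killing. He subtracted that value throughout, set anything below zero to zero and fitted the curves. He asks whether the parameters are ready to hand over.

Chromium in these wells comes from spontaneous leakage, natural killing and antibody-driven killing. Wells with deglycosylated antibody can contain all three, because primary cells respond to much weaker stimulation than NK92 cells do. For trastuzumab, expect deglycosylation to move the curve about 200-fold rightward while leaving roughly 40% of parental lysis at 1 µg/ml.

The parameters are therefore not ready. His subtraction could cut the maximum effect by up to about 40%, and clipping the negative values hides low-dose killing and inflates the EC50. The model would inherit both errors. Replacing the background matters most, and he should repeat the assay if the necessary wells are missing.

1. Rest the CD56+ cells overnight, then incubate about five per target for three hours.
2. Include effectors plus targets without antibody for every donor, alongside spontaneous and maximum release wells.
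3. Dilute both antibodies tenfold from 1,000 down to 0.0001 ng/ml, dropping uninformative low doses after a pilot.
4. Compute 100 × (sample − spontaneous)/(maximum − spontaneous). Subtract only the no-antibody lysis from each curve, without clipping.
5. Verify that the parent has lower and upper plateaus and that the control falls to baseline when dilute.
6. Fit a four-parameter logistic curve per donor, and compare log EC50 differences and maximum lysis ratios within donors. If the control is still rising, give its top-dose lysis and the concentration shift at equal lysis.
7. If the model needs an Fc-independent term, investigate it with F(ab')2 fragments or CD16 blockade, plus antibody-treated targets without effectors.
8. Check the control's purity. Many weak Fc contacts might explain residual killing, but that is unproven, and about 0.5% glycosylated antibody could produce a similar shift.

He should send the refitted parent parameters with their spread across donors. The rough sizes above rest on one antibody and one antigen-rich line, so predictions for low-HER2 tumours need fresh measurements.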